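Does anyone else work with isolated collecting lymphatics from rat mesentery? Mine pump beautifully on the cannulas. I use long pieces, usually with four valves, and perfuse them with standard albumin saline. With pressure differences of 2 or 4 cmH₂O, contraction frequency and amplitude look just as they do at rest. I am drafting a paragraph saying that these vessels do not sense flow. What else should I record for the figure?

That paragraph would mistake a likely shortage of stimulus for an inability to sense it. Healthy segments with three or four valves rarely slow under your conditions.

Flow is Q = ΔP/(pipette resistance + vessel resistance), and wall shear is 32μQ/(πD³), with viscosity μ and internal diameter D. A long vessel or narrow pipette therefore reduces shear, probably leaving too little to release much nitric oxide.

The most useful change is to cut two-valve segments, most of which respond, with frequency roughly halving. If you need the length, add 1 mM L-arginine to the 0.5% albumin saline in the tubing, pipettes and lumen. Most long segments then lose both frequency and amplitude. Report that response as enhanced.

Then record as follows.

1. Mount vessels on resistance-matched pipettes with tips about 100 µm in outer diameter.
2. Equilibrate at 37°C and 3 cmH₂O for 45–60 minutes, and superfuse with albumin-free saline while recording.
3. Hold inlet/outlet pressures at 3/3, 4/2 and 5/1 cmH₂O for two minutes apiece.
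4. Go back to 3/3 and require at least 75% of starting amplitude within ten minutes.
5. For blockade, give separate, unsupplemented vessels 100 µM L-NAME in the bath for 20–30 minutes. Arginine often outcompetes this dose, so inhibition surviving the combination cannot establish nitric oxide independence. Raising L-NAME to 1 mM weakens contractions by itself.
6. Test native dependence in two-valve segments before and after L-NAME, since plain long segments have almost no response to block.

When flow does nothing, try 1–10 µM acetylcholine without L-NAME, expecting about 30% slowing, and then try flow in a short piece. If both work, suspect low shear.

The evidence is limited, and the shear explanation is inferred. Pilot wider pipettes or larger gradients too, as they might make arginine unnecessary. Don't assume any of this carries over to thoracic duct or mouse vessels.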